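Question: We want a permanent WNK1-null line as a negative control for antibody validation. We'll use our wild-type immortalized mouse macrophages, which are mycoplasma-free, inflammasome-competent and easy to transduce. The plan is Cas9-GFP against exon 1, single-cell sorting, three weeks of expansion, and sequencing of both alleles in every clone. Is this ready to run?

Best answer: The usual objection is that you can't identify knockouts with the antibody under test, but sequencing takes care of that. My concern is that only cells able to found a colony ever get sequenced.

Expansion filters out whichever cells carry a handicap. After gene editors are delivered with polyethylenimine, for instance, the edited fraction can shrink, probably because those cells took up the most toxic reagent and fall behind.

Here the handicap is the edit itself. Losing WNK1 increases the ion loss that activates NLRP3, so your nulls will probably die by pyroptosis. You'd be left with wild types and heterozygotes, all making your antigen.

So make one substitution first. An intact inflammasome appears to select against Wnk1 nulls in these cells, and antibody testing doesn't need it. Start with a line lacking NLRP3, ASC or caspase-1, where about a fifth of clones should be null, and sequence 30–40. Take positive controls from that same parent, and blot this large protein using a gradient gel and overnight cold transfer.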